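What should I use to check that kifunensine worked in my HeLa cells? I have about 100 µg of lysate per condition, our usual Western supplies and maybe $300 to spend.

Use Endo H and blot for an endogenous glycoprotein that normally carries complex glycans. Kifunensine keeps N-glycans in the high-mannose form, so the mature protein changes from largely Endo H-resistant to sensitive. LAMP1, integrin β1 and EGFR are all reasonable in HeLa, so pick whichever you can borrow an antibody for. A small pack of Endo H should fit comfortably in your budget, but a new antibody as well might not.

Take 40 µg per condition, heat it in the supplied denaturing buffer for 10 minutes at 95 to 100 °C, add reaction buffer and split it in two. Give one half about 1 µL of Endo H and the other water, then incubate for 1 to 2 hours at 37 °C. Run all four samples on an 8% gel. That leaves enough lysate for a full repeat.

If the drug worked, the treated band should drop sharply with Endo H, while the mature control band shifts only partly or not at all. LAMP1 is especially clear, falling from a smear around 110 kDa to roughly 45 kDa. With integrin β1, watch the upper band, because the lower ER precursor is sensitive even in untreated cells.

Expect some resistant material after an overnight treatment, since protein made beforehand keeps its complex glycans. A substantial new sensitive band is enough. If it is weak, treat for 48 hours at about 10 µM next time.

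If you can't get an antibody, spend the money on biotinylated concanavalin A and streptavidin-HRP instead. Blot 5 to 10 µg per lane and probe at about 1 µg/mL in TBST with 1 mM each of calcium and manganese chloride, looking for a stronger signal in treated cells. This is less clear-cut because controls also stain, so check loading with Ponceau. Block with BSA, as milk glycoproteins bind the lectin.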